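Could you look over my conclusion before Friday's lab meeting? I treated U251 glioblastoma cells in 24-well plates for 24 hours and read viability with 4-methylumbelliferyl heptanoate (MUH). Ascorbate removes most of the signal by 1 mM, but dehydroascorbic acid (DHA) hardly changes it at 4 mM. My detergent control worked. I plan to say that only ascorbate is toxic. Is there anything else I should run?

Saying that only ascorbate is toxic could dismiss a real DHA effect. MUH measures esterase activity and can overlook a reduction of up to roughly half with DHA. Your ascorbate and detergent responses cannot vouch for that curve. This is documented in few lines, so check yours as follows.

1. Seed separate 24-hour and 48-hour plates, keeping controls within linear range. Image and count extra wells from before dosing onward.
2. Read MUH, immediately wash twice with cold PBS, and fix those wells in 10% trichloroacetic acid at 4 °C for 30 minutes.
3. Rinse four times with water, dry, and add 0.4% sulforhodamine B (SRB) in 1% acetic acid for 30 minutes.
4. Rinse with 1% acetic acid, dry, release the dye into 10 mM Tris base, and measure A520 minus A620.
5. Show both assays as 100 × (treated − blank) / (untreated − blank).

If SRB and counts reveal a moderate decline, call DHA active but weaker than ascorbate. For Friday, say that MUH detected no change but may miss DHA's effect.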